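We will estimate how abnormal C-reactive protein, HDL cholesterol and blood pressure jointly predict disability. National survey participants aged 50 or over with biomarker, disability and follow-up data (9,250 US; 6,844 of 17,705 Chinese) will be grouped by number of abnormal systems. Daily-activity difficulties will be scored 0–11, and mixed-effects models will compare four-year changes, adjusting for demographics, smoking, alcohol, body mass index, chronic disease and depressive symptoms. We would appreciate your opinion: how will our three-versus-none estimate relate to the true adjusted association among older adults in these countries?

My eye goes first to the Chinese sample, where only about 39% remain. Some of that reduction is simply the age restriction, which defines the target population. The rest could include both frail people unable to give blood and healthy people too busy to attend.

Would that distort the association? A healthier sample can have less disability overall while preserving the difference between biomarker groups. To shift that difference much, participation would need to depend on future decline differently across groups, beyond what age, chronic disease, depression and the other covariates capture. That is possible, but the excluded fraction alone doesn't establish it, and I see no strong reason to expect a large effect from missing baseline blood.

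Requiring follow-up has a more predictable direction. People with three abnormalities are likelier to die or drop out while deteriorating. As a rough illustration, if that group loses an extra 5% whose scores would have risen one point more than those retained, the contrast shrinks by 0.05 points. Erasing a difference of a few tenths would take several times that selective loss, which seems unlikely over four years.

I would expect your estimate to have the right direction, with faster disability accumulation in the three-abnormality group, and to be a reasonable approximation of the adjusted association among survivors, probably a little low. I would check its size using survey weights combined with participation and retention weights, and report deaths separately, since the disability score does not capture them.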